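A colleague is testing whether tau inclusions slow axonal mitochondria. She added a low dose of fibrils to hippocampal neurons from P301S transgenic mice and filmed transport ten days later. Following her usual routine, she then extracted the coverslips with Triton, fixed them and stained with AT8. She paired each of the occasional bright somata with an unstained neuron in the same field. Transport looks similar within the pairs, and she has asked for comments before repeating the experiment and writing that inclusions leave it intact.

The control neurons were judged negative after Triton extraction. In lightly seeded P301S cultures, that treatment can remove widespread diffuse and punctate AT8 staining, so both members of a pair may be affected. If a fraction f of controls is equally impaired, the observed difference is (1 − f) times the true effect. With half impaired, she would lose half the difference.

The staining pattern has limited support, its link to dysfunction is correlational and based on network activity, and labs report mixed results. She should test both staining and transport in her repeat.

1. Pilot seeded and unseeded P301S cultures. Fix in detergent-free 4% paraformaldehyde, then permeabilise and stain for AT8 and MAP2. If negative neurons are scarce, reduce the dose or incubation. Failing that, use unseeded cultures as the reference, which cannot establish cell autonomy.
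2. Film transport in P301S and wild-type cultures, each with and without seeds.
3. If pilot AT8 distinguishes seeded cultures, stain the filmed coverslips unextracted, and extract sisters to confirm insoluble aggregates. Otherwise, score inclusions blind with MC1, pFTAA or extraction, and skip steps 5 and 6.
4. Image faint neuritic signal, adding a shorter exposure for inclusions. Match settings across conditions.
5. Set thresholds for somatic intensity, neuritic intensity and puncta density from identically processed unseeded P301S neurons. Their 95th to 99th percentiles are unvalidated starting points.
6. Blind to transport, score cells as inclusion-bearing, early-pathology (above baseline without inclusions) or apparently unaffected. The last requires baseline signal in the soma and every traceable process, including the filmed axon.
7. Compare classes within coverslips and vary the thresholds. If the pilot succeeded, also relate transport to continuous AT8 burden.

Above all, she should check whether negative neighbours move mitochondria as unseeded P301S neurons do. A deficit could reflect undetected pathology or network effects, and either would undermine her controls.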